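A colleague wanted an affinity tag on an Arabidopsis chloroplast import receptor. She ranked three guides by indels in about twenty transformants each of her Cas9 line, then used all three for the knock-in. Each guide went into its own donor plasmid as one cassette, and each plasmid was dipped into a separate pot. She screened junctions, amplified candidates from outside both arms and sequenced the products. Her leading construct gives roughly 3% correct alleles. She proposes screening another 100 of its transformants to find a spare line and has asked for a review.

The plan is sound, and she can sow the seed.

Using three guides would deserve a closer look if they shared a construct. At a site that one guide already targets efficiently, extra cassettes can leave cutting unchanged and make precise knock-ins several times rarer, even as junction screening continues to look healthy. Here the plasmids went into separate pots, and each carries one cassette. That problem does not arise, so her rate can be read at face value.

Her guide ranking was done properly. She tested the guides individually in the line used for the knock-in, which avoids relying on their behavior in another Cas9 background.

Her scoring is also appropriate. Junction PCR identified candidates, and the correct full-length product established which were precise. She should keep those two counts separate in the next batch.

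A precise rate of a few percent is a good reason to retain the leading construct. Had it been well below one percent, she could have turned to the runner-up or tried three or four cassettes beside the original. She would then have checked for increased indels and compared precise counts by Fisher's exact test. Nothing here calls for that work.

The screen size follows the usual calculation. About 3/p transformants give a 95% chance of at least one event, and 3 divided by 0.03 is 100. Because a rate estimated from a few events is approximate, she should hold some seed in reserve. She does not need to prove that her leading guide beats the others, only to recover another correct plant.

If she later considers combining guides, she should know that the evidence on doing so is slight and inconsistent between laboratories, and she should test the combination against this construct. For the present job, I recommend no changes.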